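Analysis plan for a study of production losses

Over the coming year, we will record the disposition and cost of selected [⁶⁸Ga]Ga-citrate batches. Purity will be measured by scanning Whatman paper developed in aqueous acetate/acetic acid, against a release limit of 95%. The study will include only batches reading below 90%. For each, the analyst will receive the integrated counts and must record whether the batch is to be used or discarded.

The standard calculation, 100 × product counts / total strip counts, can overstate purity on paper in aqueous acetate, because some free gallium may migrate with the product. Laboratories differ on this, so a passing result calls for a local check with separate eluate and product strips. Every batch in this study, however, will already read below the limit. Concealed free gallium could only mean that its true purity is lower still. The analyst will therefore apply the standard calculation and record each batch as rejected.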